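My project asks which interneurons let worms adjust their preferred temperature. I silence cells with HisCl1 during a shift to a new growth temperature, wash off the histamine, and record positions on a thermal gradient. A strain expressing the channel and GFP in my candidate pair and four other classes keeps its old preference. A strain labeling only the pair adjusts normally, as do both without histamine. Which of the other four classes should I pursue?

First knock down HisCl1 in your original pair within the five-class strain, and ask whether temperature learning returns on histamine. Silencing the pair alone could miss its role because other neurons compensate or that driver is weaker.

Inject sense and antisense HisCl1 plasmids at equal concentrations, using a promoter that overlaps the broad pattern only in the pair. Because the RNA can spread, target GFP the same way and confirm that only the pair dims. Recovery would implicate your candidate. This approach comes from odor learning, so verify it here against siblings lacking the knockdown.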